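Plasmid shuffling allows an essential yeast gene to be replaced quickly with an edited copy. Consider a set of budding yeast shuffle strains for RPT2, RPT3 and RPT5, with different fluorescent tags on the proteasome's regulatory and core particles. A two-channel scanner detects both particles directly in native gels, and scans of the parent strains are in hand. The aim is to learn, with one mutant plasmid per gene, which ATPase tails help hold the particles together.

Design each plasmid to omit the last three residues, the entire HbYX docking motif. Omitting one looks adequate because it displaces the terminal carboxylate, and it does expose the roles of Rpt3 and Rpt5. Rpt2, however, responds detectably only when all three are gone, and then more weakly. That distinction rests on qualitative gels and growth assays, so add a one-residue plasmid if you wish to check it. Each full deletion is viable and leaves enough 26S proteasome to assay.

Weakened particles can remain assembled, so challenge them with the chaperone Nas6. Prepare extracts in 1 mM ATP and 5 mM magnesium chloride, add 0, 0.1 and 1 µM Nas6, and scan the gels. Increase the dose toward 10 µM if the response is faint. Score loss of doubly capped particles together with gain of free regulatory particle, relative to each strain's untreated lane.

The tagged parent should resist Nas6, and preincubation with ATPγS should protect the mutants. Sensitivity then indicates a weakened interface, although resistance does not prove normal docking.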